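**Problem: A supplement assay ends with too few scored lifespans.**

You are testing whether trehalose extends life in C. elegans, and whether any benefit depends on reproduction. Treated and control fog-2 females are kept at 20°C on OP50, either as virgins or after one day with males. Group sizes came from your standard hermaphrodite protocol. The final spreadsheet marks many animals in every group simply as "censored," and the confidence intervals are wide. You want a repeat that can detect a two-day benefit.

**Likely cause:** Such records arise when two different losses share one label. Never-mated females can lose over half their number to vulval rupture. Retained oocytes are a plausible but untested explanation. Brief mating nearly eliminates rupture, but supplies enough sperm for reproduction to continue as the egg-laying system declines, so about half of mated females may succumb to internal hatching. A hermaphrodite protocol assumes that roughly nine in ten animals die of old age, whereas here only 40–45% may do so. Barriers against crawling off are unlikely to help much, because desiccation tends to be rare.

**Remedy:**

1. Define rupture as extrusion of the intestine through the vulva. Give rupture, hatching and desiccation separate codes, and record the day of each loss.
2. Find the deaths needed for each treated-versus-control comparison using 16 × (standard deviation / difference)². With a five-day standard deviation, a two-day benefit requires 100 per group for 80% power at two-sided 5% significance.
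3. Divide by 0.40–0.45, which gives about 225–250 animals per group. This is the correction that matters most. For caution, divide by 0.33 and start about 300.
4. Divide again by mating success for the mated groups. At a provisional 70%, obtaining 250 mated females takes about 360 pairings.
5. Check these assumptions in a pilot, with and without trehalose, followed until no animals remain. The evidence is limited, laboratories disagree, and diet, temperature or handling may shift the rates. A short pilot can miss late ruptures.

**Check the repeat:** Tabulate exclusions by cause in all four groups, since similar totals can hide different selection. Present lifespan among retained animals as conditional on escaping rupture and hatching. Then reanalyze with both counted as deaths, because censoring them may be biased. If the benefit changes, report that it depends on how those events are handled.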